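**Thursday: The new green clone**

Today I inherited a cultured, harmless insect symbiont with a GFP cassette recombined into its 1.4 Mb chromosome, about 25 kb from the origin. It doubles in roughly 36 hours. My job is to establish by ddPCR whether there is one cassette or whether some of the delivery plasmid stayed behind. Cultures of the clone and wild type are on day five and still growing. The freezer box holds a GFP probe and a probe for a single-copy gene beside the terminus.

I should count GFP against a gene within about 10 kb of the cassette, and measure positional bias in wild type. That gene must be single-copy, outside the homology arms, and absent from the plasmid.

The terminus probe could make one cassette look like roughly 1.3–1.7, because unfinished chromosomes carry extra origin DNA. A 36-hour doubling time does not rescue it, since the forks may be slow as well. That range rests on thin evidence, so my controls will decide.

For each channel, I will calculate λ = −ln(negative droplets/total droplets), then report λ_GFP/λ_neighbor. Replicate wild-type cultures harvested at the same stage will supply native site/neighbor as the single-copy baseline. I will also run neighbor/terminus in both strains, and divide any GFP/terminus figure by the value from its own extract.

GFP/neighbor near 1, with both strains similarly elevated against the terminus, would support one cassette. A ratio reproducibly above baseline would send me looking for backbone and extra insertions. Either way, I will sequence across the locus.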